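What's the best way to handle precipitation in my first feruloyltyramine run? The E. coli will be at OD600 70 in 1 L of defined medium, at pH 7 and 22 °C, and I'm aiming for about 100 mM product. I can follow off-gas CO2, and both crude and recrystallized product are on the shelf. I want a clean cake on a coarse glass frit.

Best answer: Whenever a solid is headed for a filter, think about how many particles will share its mass. Starting with a great many can mean finishing with tiny ones, which pack tightly and hold back the liquid.

Either of your shelf stocks could set that up. Added at feed start at roughly 5% of final product, both tend to give broth that plugs the frit. That's probably a particle size effect, though only limited observations support it.

Let this product start its own precipitation. Feed ferulic acid at about 5 mM/h with 10% excess tyramine, and don't intervene when dissolved product reaches 1.4–2 mM. Seeding removes that spike without adding to your yield or sparing the cells their temporary slowdown. A 50–60% fall in CO2 output should reverse within five hours, so slow the feed only if an early fall persists and substrate accumulates. At the end, pull the fresh broth through a 16–40 µm frit, rinse once or twice with 30–50 mL of 2% HCl, and dry.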